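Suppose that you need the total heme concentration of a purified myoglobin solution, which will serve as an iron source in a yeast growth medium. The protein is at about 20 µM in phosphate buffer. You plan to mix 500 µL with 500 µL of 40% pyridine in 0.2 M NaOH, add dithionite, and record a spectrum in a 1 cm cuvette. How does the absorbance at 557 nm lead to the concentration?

Begin with the source of the signal. Alkali and pyridine unfold myoglobin and free its heme, and pyridine binds the heme iron. The ferrous form of this complex has a sharp band at 557 nm, where the ferric form absorbs more weakly.

Let c be the total heme concentration in the cuvette, f the ferrous fraction and l the path length. The absorbances of the two forms add:

A557 = l × c × [f × ε(ferrous) + (1 − f) × ε(ferric)].

An experiment on cellular heme reduction seeks f, and so depends on a reading made before dithionite. That reading climbs when hemin-treated Candida albicans pellets are extracted with 40% pyridine, which is why such pellets are extracted with 10%. Here the sample is a purified protein and only c is wanted. Excess dithionite sets f to 1, so the standard procedure applies, and the expression becomes:

c = A557 / [ε(ferrous) × l].

For the heme in myoglobin, ε(ferrous) in this assay is about 34.7 mM⁻¹ cm⁻¹. The steps follow directly.

1. Mix 500 µL of protein with 500 µL of the 40% reagent, giving 20% pyridine and 0.1 M NaOH.
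2. Blank the instrument with buffer and reagent in the same proportions.
3. Add 10 µL of freshly made 0.5 M dithionite in 0.5 M NaOH to the sample, cap it and mix.
4. Record 500–600 nm and take the corrected absorbance of the fully reduced peak at 557 nm.
5. Account for dilution. The original 500 µL now occupies 1,010 µL, a factor of 2.02.

With one heme per protein, a 20 µM solution should give an absorbance near 0.34, which is comfortably measurable. Use the reagent as planned, and report total heme in µM as 1,000 × 2.02 × A557 / 34.7.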